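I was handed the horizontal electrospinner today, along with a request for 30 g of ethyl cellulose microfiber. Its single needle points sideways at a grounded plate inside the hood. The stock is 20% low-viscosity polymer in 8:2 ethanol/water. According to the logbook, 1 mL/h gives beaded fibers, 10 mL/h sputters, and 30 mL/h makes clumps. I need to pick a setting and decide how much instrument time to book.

Retreating to 1 mL/h would cost me weeks, and those clumps may mark only an unstable middle range. I will try 60, 100, and 150 mL/h, where flow probably outruns tip drying. Even sideways, 150 can give uniform fibers, so I should keep going if the cone disappears into the needle and the jet holds. Evidence for horizontal rigs is slim, and I will point the needle downward if clumping persists. Once repeat runs show separate, porous, bead-free fibers by microscopy, I will book time from a dried ten-minute collection.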